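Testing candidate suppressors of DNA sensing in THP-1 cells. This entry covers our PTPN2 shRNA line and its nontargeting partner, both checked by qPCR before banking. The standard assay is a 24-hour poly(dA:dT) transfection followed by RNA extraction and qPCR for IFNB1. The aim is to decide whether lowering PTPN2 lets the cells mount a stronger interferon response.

1. Include mock and stimulated wells for each line, and **assay PTPN2 in every harvested sample**. Stimulation can bring a silenced transcript back within a day without altering it in controls, so the banking check is insufficient. Support for this is limited and comes from mRNA, so check each run.
2. Compute R = 2^−(ΔCq_shRNA − ΔCq_nontargeting) per treatment, where ΔCq is PTPN2 Cq minus reference Cq. This gives the fraction left at harvest.
3. Test the line-by-treatment interaction on ΔCq for both genes, and plot against mock controls to identify which line changed.
4. Record an IFNB1 null as inconclusive if stimulated R approaches 1, because the contrast has been lost. Vary dose and time while following mRNA and protein.
5. After any rebound, switch to knockout or acute inhibition, which need no RNA interference. Overexpression should give the opposite effect.
6. If protein stays low throughout, consider saturation, bypass, redundancy or no effect, since rebound is excluded.
7. Verify STING involvement with cGAMP or STING knockout, as poly(dA:dT) can also engage RIG-I.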